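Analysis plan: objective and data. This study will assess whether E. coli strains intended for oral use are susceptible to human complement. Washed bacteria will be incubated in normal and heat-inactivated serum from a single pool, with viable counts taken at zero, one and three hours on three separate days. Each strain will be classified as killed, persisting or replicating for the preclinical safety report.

Growth medium will be a prespecified factor, with every strain prepared in both LB and M9 glucose. LB alone is insufficient because it can make a strain appear sensitive that replicates in serum after minimal-medium growth. We will report uncapped F = CFU(t)/CFU(0) separately for each medium and classify strains on their highest survival in normal serum. Where feasible, uncultured bacteria from the feces of singly colonized mice will provide confirmation, with priority given to discordant strains. Such cells have resembled minimal-medium cultures, although the supporting evidence is limited.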